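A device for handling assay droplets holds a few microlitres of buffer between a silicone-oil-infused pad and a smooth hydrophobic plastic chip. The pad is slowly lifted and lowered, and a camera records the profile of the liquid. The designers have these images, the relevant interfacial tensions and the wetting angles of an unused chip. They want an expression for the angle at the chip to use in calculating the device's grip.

Inserting the unused chip's angles, or treating it as lubricated, could badly underestimate the angle range. Oil cloaking the drop can reach the chip and, if it wets only partly, form a pinning ridge.

Label the solid s, oil o, gas g and drop d, and measure oil angles through the oil. Young's balances at the ridge's two edges are

γsg − γso = γog cos θog and γsd − γso = γod cos θod.

The apparent angle θ satisfies γ cos θ = γsg − γsd, where γ is the cloaked tension. Subtraction gives

γ cos θ = γog cos θog − γod cos θod.

Complete lubrication sets both oil angles to zero and fixes θ. Pinning lets them depart from equilibrium, so θ can vary. The pad then does nearly all the sliding, while the chip's angle may sweep roughly twice its dry range without plateaus.

Therefore, measure θ at each height, estimate θog from oil on the chip, and solve cos θod = (γog cos θog − γ cos θ)/γod. This describes the measurements without independently predicting them. Buffer on plastic is untested, so check whether oil widens a sessile drop's angle range during volume cycling.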